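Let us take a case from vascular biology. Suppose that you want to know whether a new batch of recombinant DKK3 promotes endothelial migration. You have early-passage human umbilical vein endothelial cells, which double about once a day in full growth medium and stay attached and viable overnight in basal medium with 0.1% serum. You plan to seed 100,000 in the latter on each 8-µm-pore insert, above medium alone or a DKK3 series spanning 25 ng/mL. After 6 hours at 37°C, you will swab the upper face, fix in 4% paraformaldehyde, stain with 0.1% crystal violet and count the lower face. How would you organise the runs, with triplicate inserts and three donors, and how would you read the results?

If this experiment misled you despite a clean medium-only control, the likeliest blind spot would be the final count, which records cells present underneath, however they got there. Could DKK3 raise it through division? Even at the full growth rate, six hours adds only about 19%, and in 0.1% serum the difference between treatments should be far smaller. That cannot plausibly explain, say, a 1.5-fold increase. Better survival is similarly unlikely to matter, since your cells stay attached and viable overnight in this medium.

The control also cannot separate attraction from generally increased motility. Either counts as promoting migration, so this matters only if you want to claim chemotaxis, for which you would add inserts with equal DKK3 on both sides.

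Your plan should therefore work. Run each donor as a complete experiment, seeding triplicate inserts for every condition from one suspension. Use medium with matched protein diluent, roughly 6, 12.5, 25, 50 and 100 ng/mL DKK3, and a positive control such as 20 ng/mL VEGF-A. Keep any membrane coating and the swabbing uniform. Count five predetermined fields per insert, average the inserts, and compare each dose with its own donor's control, giving three biological replicates.

Read a dose-related increase across donors as evidence that this batch promotes migration, allowing for a plateau or decline at high doses. A flat series with a good VEGF response means no detectable activity under these conditions. If VEGF also fails, the run is uninformative.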